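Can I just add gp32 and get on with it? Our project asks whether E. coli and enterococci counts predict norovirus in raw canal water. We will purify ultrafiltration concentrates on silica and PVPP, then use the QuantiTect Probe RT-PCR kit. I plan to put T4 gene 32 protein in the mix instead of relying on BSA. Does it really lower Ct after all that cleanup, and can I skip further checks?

Yes, it lowers norovirus Ct by several cycles with that kit and that cleanup, in one untreated water concentrate at least. And yes, BSA alone is a weak substitute, worth about a cycle at most. Use gp32 at 25 ng/µL, in the standards as well as the samples.

Do not skip the checks, though. Results elsewhere are mixed, and the size of your gain is unknown. Give a difficult canal extract and clean water the same RNA spike. Run both in triplicate on one plate, with and without gp32, adding unspiked extract and no-template controls.

You also need an RNA spike for each extract. Even with gp32 plus BSA, virus seeded before extraction comes up about 3 to 10 cycles late in many concentrates, counting extraction loss. If your dirtiest samples read latest, you could obscure a real relationship with the indicators. When an RNA spike is over about 2 cycles behind water, try dilution or repurification and retest.

Keep gp32 for the project if that first plate shows rescued detection or an improvement in the extract exceeding replicate scatter, and leave it out otherwise.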